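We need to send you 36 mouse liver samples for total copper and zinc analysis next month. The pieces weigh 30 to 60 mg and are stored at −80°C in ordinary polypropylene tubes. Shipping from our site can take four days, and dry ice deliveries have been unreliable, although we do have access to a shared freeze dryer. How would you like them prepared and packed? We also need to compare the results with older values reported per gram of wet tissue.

Please weigh them wet, freeze dry them and ship at room temperature. Drying doesn't affect total copper or zinc, and delays then won't matter.

The wet weight is the one thing you can't recover later. Label and weigh clean polypropylene tubes, transfer each frozen piece with plastic forceps, and reweigh to 0.1 mg, wiping off condensation first. Ordinary tubes are fine, but avoid rubber seals and glove contact, which can add zinc.

Load the samples frozen, with caps loosened, and dry for about 48 hours, until the weight is constant. Cover the rack with lint free tissue, since the dryer is shared. Cap promptly and reweigh at room temperature, expecting roughly 9 to 18 mg. Leave the pieces whole for digestion, and take three empty tubes through everything as blanks.

Pack the tightly capped tubes in a rigid box, inside a sealed bag with desiccant. Send a spreadsheet of IDs and tube, wet and dry weights, and tell us beforehand about any infectious material. Dividing the metal in each piece by its own wet weight gives µg/g wet tissue for comparison with your older values.

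If the dryer is unavailable, drying in a clean oven at 60°C to constant weight also works for these metals.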